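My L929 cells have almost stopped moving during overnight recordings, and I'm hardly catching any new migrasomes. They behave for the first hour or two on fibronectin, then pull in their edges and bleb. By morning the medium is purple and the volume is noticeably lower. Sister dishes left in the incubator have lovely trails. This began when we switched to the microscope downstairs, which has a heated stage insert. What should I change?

Your cells are almost certainly losing CO2 and drying out. Purple medium is too alkaline, and evaporation makes it hypertonic. Either can stop migration, and migrasome formation with it.

- Restore the CO2 first. A heated insert may supply no gas, so fit a lidded chamber with humidified 5% CO2. If there is one already, check the cylinder, tubing and seals. Without gas, use Leibovitz's L-15 with your usual serum, letting the cells adapt beforehand. Adding 20 to 25 mM HEPES helps for a few hours but is less dependable overnight.
- Stop the evaporation. Use 2.5 to 3 mL per 35 mm dish, keep the lid on and fill the chamber's water reservoir. If you can't humidify, cover the medium with embryo-grade mineral oil.
- Check the temperature with a probe in a dummy dish, aiming for 37°C, because inserts can overshoot and oil objectives draw heat away.

Before your next recording, leave a dish on the stage overnight with the illumination off, weighing it before and after. It should stay red, lose no more than a few percent of its medium and have trails like the incubator dishes. If that works but imaged cells still bleb, reduce the light and take frames every 5 to 10 minutes.

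Meanwhile, you can grow cells overnight in the incubator and record for an hour in HEPES-buffered medium.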